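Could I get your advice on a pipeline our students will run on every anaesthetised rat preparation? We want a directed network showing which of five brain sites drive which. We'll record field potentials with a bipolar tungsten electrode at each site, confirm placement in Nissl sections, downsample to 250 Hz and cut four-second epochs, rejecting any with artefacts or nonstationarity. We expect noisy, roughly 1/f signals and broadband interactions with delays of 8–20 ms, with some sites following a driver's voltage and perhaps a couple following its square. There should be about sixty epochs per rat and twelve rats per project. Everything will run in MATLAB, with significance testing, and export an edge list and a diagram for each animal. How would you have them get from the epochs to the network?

The usual route would be conditional Granger causality, so let's see what it needs from these signals. It fits a linear autoregression, which suits processes whose interactions show up in lagged correlations. Sites following a driver's voltage meet that requirement. But if a driver fluctuates roughly symmetrically about zero, its voltage is almost uncorrelated with its square, because positive and negative swings push the follower the same way. We could miss a strong connection in every rat. Worse, two sites following the same square at different delays correlate with each other, so we could draw a false arrow between them.

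Transfer entropy could capture that dependence, but conditioning on five noisy signals with long memories makes it hard for students to estimate. Since we can name the expected nonlinearity, we can put it directly into the regression.

The remaining concerns look smaller. At 250 Hz, the delays span two to five samples, so they are resolvable. Bipolar recording limits shared reference signals and volume conduction. The 1/f background calls for adequate history, which roughly 60,000 samples per site can support. Unequal noise and unrecorded drivers can still mislead us, so arrows mean predictive influence among these five sites.

I would use conditional Granger regression with one change, adding squared voltages. Centre and scale each channel, then predict each site from the past voltages and squared voltages of all five, never crossing epoch boundaries. Choose the history length on held-out epochs, searching roughly five to twenty-five samples. For each of the twenty directed pairs, drop the source's linear and squared terms together and measure the increase in prediction error. Compare that with refits in which the source's epochs are shuffled, control the false discovery rate, and export the surviving edges with a MATLAB digraph plot. I am confident that a purely linear model risks the wrong network here, and moderately confident that this version will recover the main connections.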